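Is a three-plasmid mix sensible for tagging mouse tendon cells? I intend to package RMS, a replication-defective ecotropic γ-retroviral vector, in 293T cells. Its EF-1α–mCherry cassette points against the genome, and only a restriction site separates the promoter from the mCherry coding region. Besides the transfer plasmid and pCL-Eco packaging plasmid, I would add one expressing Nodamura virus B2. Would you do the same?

Best answer: Most people would reach for B2 first, and here they would be right. B2 suppresses RNA interference, and it raises the titer of inverted cassettes in 293T-made RMS across several promoters.

It does cost yield in the ecotropic Q vector when the inverted EF-1α promoter is closely followed by a termination insert, a genome-sense intron holding an antisense polyadenylation signal. Your promoter leads straight into mCherry, so there is no such insert for B2 to be combined with. Transfect all three plasmids as you intended.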